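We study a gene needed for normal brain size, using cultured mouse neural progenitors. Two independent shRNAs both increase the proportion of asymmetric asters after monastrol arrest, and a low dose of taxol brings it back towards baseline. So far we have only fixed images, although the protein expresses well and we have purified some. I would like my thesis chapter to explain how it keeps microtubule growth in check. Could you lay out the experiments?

An asymmetric aster that responds to taxol can result from losing either a positive or a negative regulator of assembly. Your images implicate the protein in spindle microtubule dynamics, and the paired shRNAs argue for specificity, but it could still be helping microtubules grow. Steps 2 to 4 address that question.

1. Document the phenotype using three hours of 70 µM monastrol, with or without 2 nM taxol, and leave its direction open.

2. Hold control and knockdown progenitors on ice for one hour, supply warm medium, and fix at successive times. Calculate prometaphase spindle volumes from z-stacks. Slower rebuilding in the knockdown points to an assembly-supporting role. Fix one set before warming, since cold-resistant microtubules can accelerate recovery without any increase in polymerisation rate.

3. Incubate 1 µM protein with 1 mM GTP and 2.5–5 µM tubulin at 37 °C. Pick a tubulin level at which neither buffer nor BSA gives assembly, and record absorbance at 340 nm. Image the product, as clumps and bundles also raise the reading. To expose any inhibitory activity, repeat with enough tubulin for the controls to polymerise.

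4. Assemble 12 µM tubulin for an hour without taxol, across protein concentrations up to about 5 µM. Chill for 30 minutes and spin in the cold. Calculate pellet/(pellet + supernatant). A fraction above the buffer control indicates stabilisation.

5. Base the chapter on the direction that the progenitors and the purified system share, even if it overturns your expectation. If they disagree, leave the role unassigned.

6. Track EB3 comets in dividing progenitors before discussing plus-end velocity. Bulk measurements blend nucleation, elongation and stability, and losing a promoter might still speed individual ends indirectly.

The grounds for this caution are slim and come from HeLa cells, with mixed findings elsewhere. Treat these experiments as your check on whether it applies to mouse progenitors.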